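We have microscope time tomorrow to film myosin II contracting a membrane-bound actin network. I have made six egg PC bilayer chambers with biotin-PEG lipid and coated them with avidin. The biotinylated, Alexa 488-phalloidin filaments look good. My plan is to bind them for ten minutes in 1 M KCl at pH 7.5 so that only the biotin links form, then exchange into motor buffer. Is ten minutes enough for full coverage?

At 1 M, expect nearly bare membranes. Load at 50 mM KCl, where avidin's positive charge pulls negatively charged actin close enough for biotin to engage. High salt suppresses that approach along with the unwanted sticking.

Add 10–100 nM actin in ten-minute rounds until coverage plateaus, rinse at 50 mM, and confirm retention in motor buffer. Devote one chamber to biotin-blocked avidin to assess specificity. If it retains many filaments, change to neutravidin, which works at either salt concentration. These expectations are qualitative, so inspect one chamber before loading the rest.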